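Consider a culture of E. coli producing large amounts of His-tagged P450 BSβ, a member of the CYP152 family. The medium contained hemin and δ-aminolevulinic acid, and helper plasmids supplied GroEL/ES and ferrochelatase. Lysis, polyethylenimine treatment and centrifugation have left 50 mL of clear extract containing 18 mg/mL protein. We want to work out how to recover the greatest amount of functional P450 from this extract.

Let N be the amount of soluble enzyme, f the fraction containing heme, and r the fraction recovered. The holoenzyme yield is H = N × f × r.

Immediate purification protects r while assuming that f is nearly one. Yet strong expression can outrun heme loading, leaving f around one half despite supplementation. Harvesting fixes N, but f can still rise, since soluble apoprotein binds added hemin.

Waiting therefore pays whenever f(after)/f(before) exceeds r(before)/r(after). Going from one half to the usual plateau of three quarters gives a factor of 1.5, which would be cancelled only by losing a third of the enzyme overnight. If f starts high, little can be gained.

The dose is empirical and may not be optimal:

Hemin (mg) = 0.02 × total protein (mg/mL) × volume (mL).

Here, add 0.02 × 18 × 50 = 18 mg and incubate for 16 hours, preferably chilled and shielded from light. Centrifuge, then use Ni-NTA and desalting to isolate the enzyme and remove excess hemin.

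Estimate f from pyridine hemochromagen and Bradford assays. Because stray hemin inflates that estimate, confirm that fatty acid shifts absorbance toward 390 nm.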